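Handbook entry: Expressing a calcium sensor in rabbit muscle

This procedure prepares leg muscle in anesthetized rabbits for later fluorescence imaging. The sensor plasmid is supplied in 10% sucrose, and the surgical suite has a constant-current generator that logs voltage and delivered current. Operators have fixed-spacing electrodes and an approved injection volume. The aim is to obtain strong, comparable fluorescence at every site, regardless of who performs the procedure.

Most operators would first inject every site and let the DNA spread before pulsing. That wastes the carrier's benefit. Sucrose raises the field at constant current by lowering conductance, and the effect is brief even with a large bolus. In mouse muscle, about 40% of the reduction is lost after a minute and all of it by five. Finish each site before injecting the next.

1. Measure uninjected muscle using the intended electrodes and pulse settings, and calculate G_baseline = I/V. Do not substitute a saline-injected site, because saline increases conductance and would exaggerate the apparent gain.
2. Arm the generator beforehand, allowing about twice the baseline voltage. Conductance may nearly halve, and a generator that reaches its voltage limit cannot maintain the requested current.
3. Attach the electrodes to the injection needle, or arrange them to need minimal movement, because repositioning uses up the best moments.
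4. **Inject, center the electrodes in the bolus and pulse immediately.** This step matters most, since a one-minute pause can sacrifice about half the expression in mice. Record the interval and match it across animals so that sites receive comparable fields.
5. Calculate G_pulse from the logged current and voltage. The relative field is about G_baseline/G_pulse, although electrode interfaces also affect the reading. Unless G_pulse is below baseline, assume there was no enhancement and inspect timing, position and leakage.
6. When commissioning the setup, assign separate muscles to delays of zero, one and five minutes, and measure both conductance and fluorescence. The mouse evidence is limited, and rabbit tissue, perfusion, volume and electrode geometry may change the recovery rate.
7. If surgery makes a pause unavoidable, select the current from the conductance measured after that same pause, using I = G × V_target. A reading from a fresh bolus would overstate the field you will obtain.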